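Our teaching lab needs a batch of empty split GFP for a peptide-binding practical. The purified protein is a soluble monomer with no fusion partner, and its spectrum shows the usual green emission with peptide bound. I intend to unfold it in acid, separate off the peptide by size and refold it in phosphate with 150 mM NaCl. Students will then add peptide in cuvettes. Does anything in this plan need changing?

Keep your plan. Extra salt matters when the sensor is anchored in a positive material such as Ultrabithorax fibers, where the empty pocket's negative rim seems to stick to the scaffold. There, stripping and refolding require 1.0–1.25 M NaCl. Your protein is free in solution, with no scaffold to block it.

Separate the peptide while the sample is still acidic, then refold at low protein concentration in your usual buffer at pH 8.0. Before class, check that an aliquot given peptide becomes clearly brighter than one given buffer.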